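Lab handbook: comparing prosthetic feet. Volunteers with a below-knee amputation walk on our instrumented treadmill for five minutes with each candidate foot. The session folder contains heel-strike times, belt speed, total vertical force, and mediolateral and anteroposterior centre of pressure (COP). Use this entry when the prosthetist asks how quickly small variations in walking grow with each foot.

Nearly identical gait states drift apart until their separation saturates, and each signal gets there at its own pace. Healthy adults need roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral COP and longer for anteroposterior COP. Waveform period does not predict this, and one fixed window samples unlike portions. These visual estimates may not apply to prosthesis users, so inspect every curve.

1. Spline-resample 150 unfiltered strides to 200 points per stride, so records match.
2. Embed each signal separately, because delays differ. Use the first mutual information minimum for delay and false nearest neighbours for dimension.
3. Plot y, the mean natural-log separation of nearest neighbours from different cycles, until level, to reveal the whole rise.
4. Fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R, where R = max(y) − y(0), so slopes per stride describe corresponding portions.
5. Overlay fits and vary thresholds and curve length, because endpoints matter. Reject this rule if slow creep dominates the height.
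6. Test speed as a covariate, since it can hide effects, and add conventional fits for literature comparisons.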